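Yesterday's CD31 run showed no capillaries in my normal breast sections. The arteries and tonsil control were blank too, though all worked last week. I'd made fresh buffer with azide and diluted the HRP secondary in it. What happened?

The azide is almost certainly the culprit. It inhibits HRP, so your secondary couldn't develop the chromogen, which explains why the tonsil went blank too.

Discard that dilution and remake it from stock in azide-free buffer, keeping azide out of the washes and DAB as well. To confirm, add a little of the old and new dilutions to separate drops of working DAB. Only the new one should brown quickly. If neither does, replace the DAB and peroxide, then suspect the secondary stock.

You can probably rescue yesterday's slides, since the primary should still be bound. If they're still wet, wash well and repeat the secondary and DAB. If mounted, remove the coverslips, rehydrate and restart from the primary. Try the tonsil first, and use fresh sections for anything quantitative.

Even in a good run, normal lobular capillaries can have too little CD31 to show. This varies between labs, so before counting them, check an adjacent section for missed vessels with CD36.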